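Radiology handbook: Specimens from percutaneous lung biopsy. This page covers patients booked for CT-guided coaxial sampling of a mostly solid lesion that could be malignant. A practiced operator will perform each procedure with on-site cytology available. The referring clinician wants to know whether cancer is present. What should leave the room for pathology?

Send both cores and an aspirate for a cell block.

1. Take cores first. They are the more sensitive specimen, though they miss a tenth of cancers.
2. In stable patients, aspirate through the introducer and fix material in 10% formalin for the block. It fails partly in different patients, halving the misses.
3. Do so even with adequate cores, because benign-reading tissue can accompany a malignant block.
4. Act on malignancy in either specimen. When both are negative, keep pursuing suspicious lesions, since one cancer in twenty remains undetected.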